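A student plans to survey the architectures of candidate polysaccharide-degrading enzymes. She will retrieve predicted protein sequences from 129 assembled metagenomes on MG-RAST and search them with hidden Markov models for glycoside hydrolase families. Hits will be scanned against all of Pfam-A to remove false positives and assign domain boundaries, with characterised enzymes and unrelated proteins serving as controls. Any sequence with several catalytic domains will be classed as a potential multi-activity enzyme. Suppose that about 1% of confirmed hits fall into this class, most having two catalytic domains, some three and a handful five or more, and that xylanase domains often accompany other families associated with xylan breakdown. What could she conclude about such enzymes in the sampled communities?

I'll start with what assembly and gene prediction do to these sequences besides recovering them. An assembler can join similar repeats incorrectly, and a gene caller that tolerates frameshifts can run two neighbouring genes together. Pfam would not catch either error, because each domain would be real. Since xylan-degrading genes often sit side by side, such fusions could even look biologically sensible.

Could that explain the whole class? A false fusion must bypass a stop codon and leave a continuous predicted protein, and this would need to happen in something approaching one in a hundred hits. I would expect occasional cases, but doubt they dominate. Cultured degraders such as Caldicellulosiruptor and Ruminococcus make real enzymes with several catalytic domains, including xylanase combinations, so a small class dominated by pairs is what I would expect biologically. The handful with five or more domains is more exposed, since a few errors could account for much of it.

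Assembly also breaks genes at contig ends, which removes domains most often from long proteins. That probably matters more than fusion, and would lower the observed frequency. The Pfam scan has its own side effect, because it can split one catalytic module into several matches, as with the two parts of GH3. Counting each module once, using the assigned boundaries, deals with that.

I think she can conclude that potential multi-activity enzymes are a small minority of the recovered glycoside hydrolases, about 1% and probably an underestimate, that most have two catalytic domains, and that xylanases recurrently pair with plausibly complementary families. These remain predicted architectures, since repeated domains may share one activity and synergy needs biochemical testing. Before highlighting any particular giant protein, I would check its reading frame and read coverage, but the overall survey does not depend on those few.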